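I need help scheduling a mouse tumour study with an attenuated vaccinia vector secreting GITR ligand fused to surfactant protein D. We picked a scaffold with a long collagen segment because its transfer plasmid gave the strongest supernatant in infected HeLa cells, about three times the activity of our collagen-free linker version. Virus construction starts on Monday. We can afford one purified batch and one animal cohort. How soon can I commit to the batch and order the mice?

Commit after you have compared two small recombinant stocks. On Monday, start the collagen-free linker virus together with your chosen one. Your threefold lead belongs to plasmid expression. Once inserted into the genome, a collagen-containing fusion may be secreted so poorly that the order flips, and your only cohort could then make a useful ligand look ineffective. This is not established for GITR ligand, but parallel construction costs much less time than starting again.

Put three milestones in the calendar.

First, obtain sequence-confirmed, titred stocks of both viruses.

Second, allow time for repeated HeLa infections at equal multiplicity and harvest time. Dilute each supernatant to a common, unsaturated assay signal, including the old screening samples to see whether the lead survives. Blot the secreted proteins under reducing conditions with an antibody recognising both, to separate low yield from poor function.

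Third, select the virus whose supernatant reliably tolerates the greatest dilution, and check its growth against empty vector. Then release the batch order and book the mice around its delivery date.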